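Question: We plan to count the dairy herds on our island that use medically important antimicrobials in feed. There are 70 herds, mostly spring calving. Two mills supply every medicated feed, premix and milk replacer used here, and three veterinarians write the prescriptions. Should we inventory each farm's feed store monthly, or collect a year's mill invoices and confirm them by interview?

Best answer: Whenever one source confirms another, ask whether both could be wrong in the same way, because they would then agree regardless. In fruit flies, two methods of disabling a gene can both sicken adults although inherited mutants lacking it are healthy, possibly because unrelated artifacts look alike.

For invoices and interviews, the known trouble requires a supply route around the mills. Where veterinarians sell premixes directly, no mill bills for them, and producers may not mention them either.

Your mills supply every medicated product, so even a forgotten treatment leaves an invoice. Take the second option. Collect both mills' invoices, interview the producers, and count each herd with a purchase or reported use.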